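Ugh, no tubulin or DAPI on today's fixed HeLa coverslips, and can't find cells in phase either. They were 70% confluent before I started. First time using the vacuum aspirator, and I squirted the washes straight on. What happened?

You almost certainly washed or sucked the cells off. With nothing in phase or DAPI, the cells are gone, and squirting plus strong suction strips HeLa easily, especially before fixation.

First check the coverslip edges at low power, where a surviving rim around a bare centre would confirm it. Also focus through both faces, because a coverslip mounted upside down can put the cells out of reach of a high power objective.

For the next batch:

1. Add liquids slowly down the wall of the well, never onto the coverslip.
2. Tilt the plate and remove liquid at the edge with a pipette. If you use the aspirator, turn it down and fit a 200 µL tip over the end.
3. Handle one or two wells at a time and refill immediately so that they never dry.
4. Skip the initial wash, or rinse once with warm PBS containing calcium and magnesium. Fix in warm 4% PFA for 10 to 15 minutes, which also avoids chilling the microtubules.
5. Keep track of the cell side, and mount it facing the slide without sliding it around.

Look in phase after fixation and after each set of washes, so you catch any loss before spending antibody. If cells still lift with gentle handling, make fresh fixative, coat the coverslips with poly-L-lysine and allow 24 to 48 hours for attachment.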